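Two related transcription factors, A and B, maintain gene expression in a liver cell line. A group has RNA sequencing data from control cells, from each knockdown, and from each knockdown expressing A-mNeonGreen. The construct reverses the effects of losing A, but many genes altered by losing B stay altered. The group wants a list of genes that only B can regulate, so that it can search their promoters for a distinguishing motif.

The motif search inherits any error in the list, so consider how a gene gets onto it.

In a simple model, added A supplies activity E × a, where E is its amount and a is its activity per molecule at that gene. A tag multiplies this by a retained fraction f. The gene recovers when the supply reaches a threshold, T(A) in cells lacking A or T(B) in cells lacking B.

Self-rescue shows that f × E × a ≥ T(A). Failed cross-rescue shows that f × E × a < T(B). Listing the gene requires something else, namely E × a < T(B). This does not follow, because self-rescue never established that f equals 1. Whenever

T(A) ≤ f × E × a < T(B) ≤ E × a,

the fusion rescues its own knockdown completely, yet a gene that native A could restore is labeled B-specific. Since f is unknown, the group must remove the tag and measure again.

1. Build knockdown-resistant, untagged A and B, with a separately produced fluorescent marker for sorting.
2. Introduce marker alone, A, B or the fusion into each knockdown, and include control cells.
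3. Compare protein levels by immunoblot, because a lower E looks just like a lower f.
4. Sequence replicates, and compare each gene with both its unrescued and its control level.
5. Exclude genes restored by either form of A, since success demonstrates substitution at that dose.
6. Keep genes that B restores and untagged A does not, provided untagged A is adequately expressed and rescues its own knockdown. Search these promoters.

Each gene is a separate readout, and a list for A would need the reverse test. The model shows how the error is possible, but evidence about its mechanism and frequency is thin. Comparing the lists from tagged and untagged A will show whether it mattered here. Until then, the existing list means only "not restored by A-mNeonGreen."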